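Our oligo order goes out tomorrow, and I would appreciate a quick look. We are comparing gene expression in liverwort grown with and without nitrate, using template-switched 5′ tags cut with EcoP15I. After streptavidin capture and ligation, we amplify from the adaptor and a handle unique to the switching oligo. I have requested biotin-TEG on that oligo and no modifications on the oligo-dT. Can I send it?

Your oligo-dT has a free 5′ end, and such primers can generate byproducts that carry their sequence into the finished library despite capture. Add 5′ biotin-TEG to suppress these, leaving the switching oligo modified as planned. Keep both primers modified when making double-stranded cDNA too.

Although the beads will now retain poly(A) ends, your unique handle should exclude those from exponential amplification. The evidence is only qualitative and sparse, so run a small pilot and measure the proportion of reads matching the primer on either strand before any filtering.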